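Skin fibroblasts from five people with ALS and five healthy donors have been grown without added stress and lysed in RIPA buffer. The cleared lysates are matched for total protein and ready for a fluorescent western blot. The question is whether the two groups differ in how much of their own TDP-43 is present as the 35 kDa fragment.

Model each band's intensity as I = k × a × L + b, where a is abundance, L is loading, b is local background and k is the antibody's response to that species.

Subtracting b and dividing by a loading control removes L. Dividing by the healthy-donor mean then cancels k, leaving relative abundance.

That cancellation works only when k × a × L clearly exceeds background noise. Because the basal fragment is scarce, k becomes decisive, and a strong 43 kDa band does not establish it. Proteintech 10782-2-AP can show full-length protein while missing the fragment, despite an overlapping immunogen. Even a twofold difference then disappears, and longer exposure raises b too.

Therefore, begin with Abcam ab57105 at 1:1,000 overnight at 4°C and a near-infrared anti-mouse secondary. Measure each band where it is unsaturated, and calculate fragment/loading control, fragment/full-length and full-length/loading control. These describe soluble protein only.

The preference comes from one laboratory's neural cells, and experience elsewhere is mixed. Try both antibodies on spare fibroblast lysate, confirming that less than half the control fragment signal would still be measurable.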